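Collecting a sample doesn't stop its chemistry, so what I measure partly reflects the wait. Today's reading offered an example in sole semen. Urine almost inevitably comes with it and probably sets the sperm off prematurely, so motility suffers within minutes. Drawing it into a syringe already holding storage solution helps, because protection begins at first contact.

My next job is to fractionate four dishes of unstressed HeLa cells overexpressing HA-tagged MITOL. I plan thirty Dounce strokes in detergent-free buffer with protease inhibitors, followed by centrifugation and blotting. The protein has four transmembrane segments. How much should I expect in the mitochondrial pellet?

I too will be holding a mixture that can go on reacting. MITOL corresponds to the sperm, and the troublesome companion is probably p97, an ATPase that extracts membrane proteins regardless of protease inhibitors. The analogy can't tell me the outcome, but tagged MITOL is known to detach substantially in such preparations. I should expect bands in both lanes, at no fixed ratio, with the pellet understating the mitochondrial share. Predicting 90% would be unsafe.

My preloaded syringe will be lysis buffer containing 10 µM NMS-873, a p97 inhibitor. I'll work fast on ice, remove nuclei, and spin at 3,000 × g, then 100,000 × g. Only the combination is known to give usable fractions, so I'll homogenize two dishes with vehicle alone and compare soluble shares.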